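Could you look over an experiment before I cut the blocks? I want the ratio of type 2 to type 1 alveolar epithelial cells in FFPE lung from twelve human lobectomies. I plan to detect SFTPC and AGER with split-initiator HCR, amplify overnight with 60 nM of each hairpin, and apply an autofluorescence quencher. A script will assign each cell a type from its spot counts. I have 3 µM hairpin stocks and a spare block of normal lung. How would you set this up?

Choose the hairpin concentration on your spare block first. In FFPE tissue, a night at 60 nM can generate nonspecific spots, and your script would count them toward a cell's identity. Using 6 nM may suppress them while sparing real signal. At that concentration, counts of abundant markers separate the two alveolar types in quenched human lung with almost no overlap.

Cut five adjacent sections. Run one with probes and one without at 60 nM, and the same pair at 6 nM. Give the fifth no hairpins. The probe-free sections reveal signal that needs no probe, and the fifth reveals autofluorescence. If you can get tissue that lacks both transcripts, probe it too, to look for off-target signal.

Amplify the 6 nM slides as follows.

1. Put 0.2 µL of each 3 µM stock per slide into its own tube. The 60 nM slides take 2 µL.
2. Heat at 95 °C for 90 seconds, then cool in the dark at room temperature for 30 minutes.
3. During cooling, equilibrate the hybridized, washed sections in amplification buffer for 30 minutes.
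4. Combine the hairpins in 100 µL of that buffer per slide, apply, and coverslip. Leave for 12 to 16 hours in the dark at room temperature.
5. Wash in 5× SSC with 0.1% Tween 20 for 5, 15, 15 and 5 minutes.

Quench and image everything identically. Autofluorescence may survive quenching, especially in green, so consider excluding cells that are bright in a channel with no dye.

Now compare spots in the expected alveolar cells with spots in the controls. If dilution loses real spots and the 60 nM controls are clean, stay at 60 nM. If both conditions are poor, try 20 nM or a shorter incubation at 60 nM. If real spots hold at 6 nM and false ones drop or remain scarce, run all twelve cases at 6 nM.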